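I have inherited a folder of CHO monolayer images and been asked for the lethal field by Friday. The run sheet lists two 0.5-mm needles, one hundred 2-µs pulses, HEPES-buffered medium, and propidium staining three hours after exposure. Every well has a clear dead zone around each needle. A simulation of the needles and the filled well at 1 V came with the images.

Most people would multiply the voltage by the simulated field per volt at the lesion edge. Is anything stopping me? Pulses of roughly 100 µs or more can blanket a thin cathode in gas and distort the field, but these lasted 2 µs, so the matching needles are fine. Three-hour staining also precedes overnight shrinkage. I will measure from the anode center to the edge, perpendicular to the needle pair, and multiply as usual. Since labs report mixed results with such estimates, I will check that a second voltage agrees.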